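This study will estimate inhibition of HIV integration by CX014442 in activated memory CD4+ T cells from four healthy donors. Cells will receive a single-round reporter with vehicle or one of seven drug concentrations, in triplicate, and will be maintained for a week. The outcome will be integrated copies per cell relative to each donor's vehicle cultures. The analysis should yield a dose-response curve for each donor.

A curve drawn only from the final day would make the drug appear weaker than it does earlier. In activated primary CD4+ cells, copies decline sharply from day 3 to day 7 without drug but remain steady above the CX014442 IC50, narrowing the gap.

We will therefore harvest on both days. Nested Alu-LTR qPCR values will be corrected for background, estimated from uninfected cells and controls omitting Alu primers, and normalized to CCR5. Each day's values will be expressed relative to donor-matched vehicle from that day.

For each culture, including those at the top concentration, we will calculate retention as day 7 copies divided by day 3 copies. Dose-dependent retention will rule out interpreting late counts as initial integration, but will not be attributed to any mechanism. Similar retention with signals above background will qualify day 7 as equally suitable. Comparisons near background will be recorded as inconclusive.

In the absence of an accuracy comparison between the days, day 3 is designated the working estimate. Both curves will be reported for every donor.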